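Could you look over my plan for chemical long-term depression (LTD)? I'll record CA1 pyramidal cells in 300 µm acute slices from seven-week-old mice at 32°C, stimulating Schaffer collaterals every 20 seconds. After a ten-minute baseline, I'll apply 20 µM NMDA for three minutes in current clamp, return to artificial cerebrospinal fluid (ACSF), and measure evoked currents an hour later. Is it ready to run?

I would look again at how the stimulus ends, because you are relying on dilution to stop it. A drug leaves tissue gradually, and if the response it provokes also makes its receptors conduct better, the remainder may keep that response going.

Here NMDA probably lingers in the slice while depolarization relieves the magnesium block of its receptors. Your three-minute treatment would then run on, costing you recordings and perhaps leaving a sample of unusually resistant neurons.

In slices of this age, even your mild dose depolarizes some cells irreversibly when only washout follows. Prime a third line with 100 µM of the antagonist APV, switch straight to it for five minutes, and then return to ACSF. Match the line delays so that APV arrives as NMDA delivery ends. Use 1.3 mM magnesium and 1 mM sodium ascorbate throughout, since both reportedly help cell health. Resting potential should come back near baseline, and LTD still develops, with currents about 30% smaller at an hour.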